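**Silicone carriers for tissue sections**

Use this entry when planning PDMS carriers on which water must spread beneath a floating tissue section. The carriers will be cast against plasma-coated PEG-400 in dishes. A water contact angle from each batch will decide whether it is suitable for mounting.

1. Vacuum-drain the PEG for one hour, with the dish inverted at about 35°. Merely pouring it off risks layers beyond 50 μm, whose incomplete skins leave carriers water-repellent.
2. Check the net weight, and drain further above 3.4 mg/cm², which marks 30 μm.
3. Keep the vacuum step even for thin layers. It may act through floor support or by removing gas or water, and the procedure holds either way.
4. Deposit about 200 nm of ethylene plasma polymer, with argon before and after, since 50 nm wets only moderately.
5. Cast once the skin is matte and unbroken.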